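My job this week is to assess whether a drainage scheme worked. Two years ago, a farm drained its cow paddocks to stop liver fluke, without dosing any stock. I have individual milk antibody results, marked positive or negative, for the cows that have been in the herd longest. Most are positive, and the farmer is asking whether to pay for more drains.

I cannot call this a failure yet. These cows grazed before the work was done and were never treated. Even if most of their flukes have died, a few survivors could keep many of them positive for years. Successful drainage could produce this very spreadsheet.

I will get the grazing histories, including heifer and dry-cow fields, then request numerical milk ELISA values across all lactations and add coproantigen tests and egg counts. Among previously exposed cows, modest values falling with age and scarce eggs would favour leftover infection. Uniformly high values, strong antigen results and several shedders would favour continuing intake. The evidence behind those patterns is thin, and I have no validated dividing line in milk or serum.

My firmest answer will come from cows that test negative before turnout and graze only the drained paddocks. I will bleed them then and at housing, and check faeces in late winter. Seroconversion would justify more work. If they stay negative, I will advise holding off and retesting after a very wet year.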